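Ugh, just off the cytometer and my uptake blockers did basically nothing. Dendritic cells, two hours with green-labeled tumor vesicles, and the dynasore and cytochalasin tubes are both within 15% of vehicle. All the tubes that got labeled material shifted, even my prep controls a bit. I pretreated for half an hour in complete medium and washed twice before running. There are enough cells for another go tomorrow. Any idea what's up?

My first suspect is fluorescence stuck to the cell surface, which two washes won't remove and the cytometer counts as uptake. The likely problems, in order, are these:

- Surface binding is masking inhibition. Read each tube, add trypan blue to about 0.2% and reread immediately. It quenches exposed green dyes, though not dye inside intact vesicles reliably, so also try a brief trypsin strip.
- Some signal is free dye or dye aggregates, given that your prep controls shifted. This is especially common with PKH67. Clean the labeled vesicles by size exclusion and process a dye-only control identically. If one control was a pellet treated with Triton before CFSE labeling, it can stay fluorescent even after the column, possibly from surviving vesicles or protein aggregates, so judge free dye by the dye-only tube.
- The blockers aren't working. Serum binds dynasore, so use serum-free medium for all tubes. Try 80 µM dynasore and 5 to 10 µM cytochalasin D, pretreat for 30 minutes and keep both present throughout, since they wash out.

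Tomorrow, shorten uptake to 30 to 60 minutes and include a tube kept at 4 °C, matched DMSO and a viability stain. Add fluorescent transferrin for 10 minutes in separate tubes to check dynasore, and use beads to check cytochalasin.

A bright cold tube points to binding or dye transfer, while unblocked transferrin or beads point to the drugs. If those controls behave and vesicle uptake persists, combine the blockers, since dendritic cells use several routes, and confirm internalization by confocal.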